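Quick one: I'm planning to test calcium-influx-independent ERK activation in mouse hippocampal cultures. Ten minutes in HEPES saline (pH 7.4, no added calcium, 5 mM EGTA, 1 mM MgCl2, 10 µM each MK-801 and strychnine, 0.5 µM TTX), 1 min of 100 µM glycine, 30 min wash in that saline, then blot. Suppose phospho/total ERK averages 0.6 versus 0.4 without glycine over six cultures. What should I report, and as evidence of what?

The obvious reading is that glycine raises ERK phosphorylation by about 50% without needing calcium to enter the cells.

What could undo that is enough calcium remaining outside to carry a signal. Saline with no added calcium can still contain several micromolar, plus carryover from the medium. However, 5 mM EGTA at pH 7.4 reduces even tens of micromolar to roughly a nanomolar of free calcium, well below the resting cytosolic level of about 100 nM. Magnesium at 1 mM competes too weakly to change that. MK-801 blocks only channels that have opened, so the preincubation may leave some NMDA receptors unblocked, but there is essentially no calcium for them to admit. Because the wash uses the same saline, this stays true until lysis.

Forty minutes without calcium could also shift basal ERK phosphorylation, but the controls spend the same time in that saline, so it would not account for the difference between groups. Strychnine covers the inhibitory glycine receptors, and TTX prevents action potentials.

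Report the phospho/total ratios for all six cultures, paired by preparation, with the means of 0.6 and 0.4. Give the difference of 0.2, or about 1.5-fold, with its confidence interval and a paired test, since the means alone do not show how consistent it is. State that you sampled 30 minutes after a one-minute exposure, which need not be the peak. Identifying the receptor would take a glycine-site antagonist or NMDA receptor knockdown, and any role for intracellular calcium stores is a separate question from influx.

Provided the increase is consistent across cultures, the obvious reading holds: this is evidence that glycine activates ERK independently of extracellular calcium influx in your hippocampal cultures.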